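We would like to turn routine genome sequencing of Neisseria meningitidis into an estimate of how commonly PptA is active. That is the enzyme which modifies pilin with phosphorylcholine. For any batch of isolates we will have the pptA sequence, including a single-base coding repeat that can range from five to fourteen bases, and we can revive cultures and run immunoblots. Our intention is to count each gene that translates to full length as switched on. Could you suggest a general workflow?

Give each isolate two entries, one for frame and one for function. In meningococci, PptA modifies pilin with an eight-base repeat but adds no detectable phosphorylcholine with eleven, although both are in frame. Eleven-base isolates are a small minority, and your intended count would wrongly include them all.

1. Tabulate the lengths. Score alleles identical to the proven eight-base form ON. Score eleven OFF, along with frameshifted lengths such as seven, nine and ten. Mark untested in-frame lengths, such as five and fourteen, unresolved.

2. As a first pass, calculate A/N and (A + U)/N, where A is the ON count, U the unresolved count and N the total. If your conclusion holds throughout that range, report it. Otherwise, assay the most frequent unresolved length first.

3. Use a few independent isolates of that length, with active and frameshifted controls. Resequence the repeat in the cultures you assay, because growth can change it.

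4. Probe denatured protein for phosphorylcholine. This removes interference from pilin sugars, which can dim the signal on whole colonies, although it no longer measures surface exposure. Confirm that pilin is present, as it can be switched off separately.

5. Interpret the blot only if both controls behave. Consistent signal makes the length ON. Consistently absent signal with pilin present makes those isolates OFF, though it does not by itself implicate length. If isolates disagree, keep the length unresolved and examine the other pathway genes. Then update the range.

"Do we actually know why three more bases should stop it?"

We know that the length itself is responsible, but the mechanism is unsettled. The likely explanation is that the one added glycine disables the enzyme, although the longer repeat might instead reduce production of the full-length protein. Either way the modification is undetectable, so score eleven OFF.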